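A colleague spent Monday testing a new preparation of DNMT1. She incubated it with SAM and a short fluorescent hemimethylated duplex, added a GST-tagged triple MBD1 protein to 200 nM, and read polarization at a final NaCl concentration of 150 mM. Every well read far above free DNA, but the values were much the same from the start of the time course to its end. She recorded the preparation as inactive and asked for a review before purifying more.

Repeat the detection with 400 mM NaCl and 1.5 µM MBD1 fusion before discarding the enzyme. At 150 mM, this reader has essentially no preference for product over substrate, so even complete methylation could give a flat time course. The likely cause is nonspecific electrostatic binding, strengthened by having three domains. High salt suppresses it, and more protein makes up for the weaker affinity.

The repeat should proceed in this order.

1. Check the reader without enzyme, since these conditions rest on one DNA sequence and other labs have had mixed results. Prepare substrate and fully methylated product separately at 10–20 nM in 20 mM HEPES, pH 7.4, 0.5 mM EDTA and 0.5 mM DTT. Titrate reader to several micromolar at NaCl concentrations from 150 to at least 400 mM.
2. Fit the two dissociation constants in each buffer. Select a salt level with a large Kweak/Ktight at which product still approaches saturation, and use reader near √(Kweak × Ktight).
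3. Mix standards ranging from pure substrate to pure product at constant total DNA. Read after 10–15 minutes and confirm a straight line.
4. Run the DNMT1 reaction without NaCl, because salt inhibits the enzyme. Use 20–40 nM substrate to allow for dilution.
5. At each time point, add an equal volume of 3 µM reader in 800 mM NaCl, or twice whichever final concentrations step 2 supports. This stops methylation and makes the reader selective. It also releases the DNA from DNMT1, whose binding would otherwise raise polarization.
6. Wait 10–15 minutes, read the plate, and convert the values using the standards.

If she later tests inhibitors, she should also add them to an enzyme-free 1:1 mixture of substrate and product to reveal interference with detection. For now, Monday's plate leaves the activity of her preparation unknown.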